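The job of a peak picker in metabolite mass spectrometry is to find ions from which compound masses can be inferred. I read that centWave's default intensity filter, on TripleTOF data, keeps most main ions but drops the faint companions needed for that inference. The output looks respectable despite the loss.

I also read about FTMap, which locates drug-binding pockets by counting clusters of simulated probes. Its standard pass mark, set on soluble proteins, fails many genuine pockets in signalling receptors, probably because limited probes get shared among sites. Each method throws out weak positives before anything else can vouch for them.

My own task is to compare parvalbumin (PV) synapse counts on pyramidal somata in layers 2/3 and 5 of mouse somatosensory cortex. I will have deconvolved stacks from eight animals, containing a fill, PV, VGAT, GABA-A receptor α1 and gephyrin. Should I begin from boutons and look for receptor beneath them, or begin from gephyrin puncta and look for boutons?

Beginning from puncta would make gephyrin my pass mark, and synapses with little scaffold would be my faint ions. Both layers could read low, and a difference in gephyrin could masquerade as one in connectivity. Merely switching off the filter won't do for me, because some touching boutons belong to adjacent cells.

I'll begin from boutons, since some 20–35% of somatic inhibitory synapses can lack detectable gephyrin, and those that have it tend to be bigger. I'll accept PV/VGAT terminals with α1 on the side facing the soma, calibrate distances with shifted channels, and only then score gephyrin. Labs don't all agree, so I'll verify a sample of negatives from each layer by array tomography.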